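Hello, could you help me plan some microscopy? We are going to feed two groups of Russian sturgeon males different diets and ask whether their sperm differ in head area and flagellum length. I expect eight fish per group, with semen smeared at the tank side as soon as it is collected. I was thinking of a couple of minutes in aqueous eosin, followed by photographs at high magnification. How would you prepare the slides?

Unfixed sperm heads of this species swell during two minutes in eosin, so both groups would measure too large. Five seconds avoids that, but outlines are poor and flagella remain faint. Standard Diff-Quik also swells heads.

Use Spermac, which shows both structures clearly, and follow every step. Give smears 5 minutes in its fixative, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C, washing with tap water after each. Air-dry them, check one sample's dimensions against unstained, unactivated cells in phase contrast, and prepare all sixteen males this way.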